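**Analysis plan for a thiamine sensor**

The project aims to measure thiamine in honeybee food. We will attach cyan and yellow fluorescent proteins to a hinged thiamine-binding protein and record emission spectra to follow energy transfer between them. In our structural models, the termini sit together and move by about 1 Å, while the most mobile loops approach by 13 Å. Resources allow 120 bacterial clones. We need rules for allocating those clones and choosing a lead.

**Allocation.** Sixty clones will carry terminal fusions and sixty will carry loop insertions, with matching fluorophore pairs. Displacement alone is an unsafe filter. In the ADP binder ParM, adjacent termini support a modest sensor and yield more bacterial screening candidates than loops closing about 20 Å. We cannot assume that outcome for a thiamine binder, but a loop-only search would overlook it if it held.

**Measurement.** Lysates will be desalted to remove cellular thiamine, which could saturate the sensors. Each will be split and read with and without thiamine at identical pH.

**Scoring.** A hit requires one emission peak to rise and the other to fall on repeated readings. Hits will be ranked by the absolute percentage change in their cyan-to-yellow ratio.

**Confirmation.** The best from each library will be purified and tested alongside a nonbinding mutant. If the mutant responds, we will correct the assay first. If neither library responds, we will verify binding and change sites.

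**Decision.** Insertions will advance if their confirmed response is larger. Otherwise, responding terminal fusions will proceed to linker optimization.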